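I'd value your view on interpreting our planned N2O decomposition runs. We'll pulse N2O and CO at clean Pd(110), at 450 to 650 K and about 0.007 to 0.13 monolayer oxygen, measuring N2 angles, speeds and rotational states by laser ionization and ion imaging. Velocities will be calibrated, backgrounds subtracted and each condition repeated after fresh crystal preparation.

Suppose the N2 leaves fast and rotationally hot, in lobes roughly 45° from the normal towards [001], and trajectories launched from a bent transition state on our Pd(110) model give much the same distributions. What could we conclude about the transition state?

You could reasonably conclude that the data support a bent transition state, lying in the plane containing [001] and the surface normal, which releases N2 with a strong repulsive push.

Fast molecules in off-normal lobes must leave before equilibrating with the surface, since equilibrated N2 would have thermal speeds and a broad distribution centred on the normal. They therefore retain information about the forces acting as the N–O bond breaks. The lobe direction identifies the reaction plane, and the rotational excitation indicates a torque, which is what you'd expect when a bent geometry directs the push off the N2 centre of mass. Matching angles, speeds and rotation together is a much stronger test than matching any one.

I do ask myself whether the oxygen left behind could turn the surface into a missing-row structure unlike your model. But those phases belong to higher coverages, roughly a quarter to half a monolayer, and your CO keeps removing oxygen. At 0.007 monolayer you have about one oxygen atom per 140 surface palladium atoms, far too few to rebuild the terraces, and even 0.13 is below the range for extensive reconstruction. Seeing the same lobes across that nearly twentyfold span would also be hard to attribute to oxygen-induced patches. Unreconstructed Pd(110) is the appropriate model.

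As for how much geometry you can extract, 45° is the direction of the final momentum, accumulated along the whole exit path, so it isn't itself the N–N–O angle or the molecular tilt. Bond lengths and angles come from the calculation, and nearby geometries may give similar distributions. I'd report that the calculated bent transition state and its exit forces account for the measured energy disposal and directed desorption.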